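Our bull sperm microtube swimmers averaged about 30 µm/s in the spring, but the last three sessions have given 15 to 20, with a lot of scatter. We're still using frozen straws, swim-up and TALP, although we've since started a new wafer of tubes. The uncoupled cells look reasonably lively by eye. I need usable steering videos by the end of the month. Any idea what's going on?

My best bet is the new wafer. A small change in film thickness or strain alters the rolled diameter, and fit strongly affects speed. Wider tubes let the cell sit deep or at an angle, while longer ones confine more of the flagellum. Measure the length and both openings of about 20 tubes per wafer. If they differ, return to the spring dimensions, or try shorter tubes of 20 to 30 µm.

Next I'd suspect resist or solvent residue, which can make tubes stick or harm the cell inside. Rinse more thoroughly, soak in medium and block the chamber with BSA. The cells could also be slower, since a 30% drop is easy to miss by eye. Check the straw lot, make fresh TALP, and confirm pH 7.4 and 37 to 38 °C in the chamber.

One session should separate these. Split a swim-up between old tubes, if any remain, new tubes and extra-rinsed new tubes, then track about 15 coupled and 15 free cells in each. Slow free cells everywhere implicate the sample or conditions, recovery after rinsing means residue, and slowness in both new groups suggests geometry.

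Also check whether the steering field was on for the spring measurements and off for the recent ones. A static field of about 5 mT can speed up sperm in magnetic caps, probably because steadying the head changes the stroke. Tubes may differ, so follow a few with the field off and on.

For the videos, you only need a few good swimmers. Use old tubes or the best region of the new wafer, pick the fastest, and record within the first 15 minutes or so after coupling.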